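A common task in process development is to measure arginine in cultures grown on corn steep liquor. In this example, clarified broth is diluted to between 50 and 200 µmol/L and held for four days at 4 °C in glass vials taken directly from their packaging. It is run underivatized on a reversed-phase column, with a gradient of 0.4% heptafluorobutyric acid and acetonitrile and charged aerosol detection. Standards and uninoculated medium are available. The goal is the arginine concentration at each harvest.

Whether the container matters depends on the separation. In anion-exchange chromatography with pulsed amperometric detection, arginine is barely retained. A peak from unwashed glass then falls at nearly the same time, grows during storage, and makes dilute samples read high.

Here the separation is reversed-phase, and heptafluorobutyric acid pairs with arginine to hold it well beyond the early peaks. The vial bias is therefore negligible, and ordinary external calibration is appropriate.

1. Equilibrate the column and inject a routine water blank to check the baseline and carryover.
2. Prepare standards that bracket the samples, for example at 25, 50, 100, 150, and 250 µmol/L. Keep them above the quantification limit, which is about 10 µmol/L for this technique and should be confirmed on your instrument.
3. Inject the standards and fit peak area against concentration. Charged aerosol response is often curved, so inspect the residuals and use a curved fit if needed.
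4. Run the uninoculated medium at the same dilution as the samples, both alone and spiked at three levels. Calculate recovery as 100 × (spiked result − unspiked result)/concentration added, aiming for 90–110%. Complex media can contain real arginine, so a peak in the unspiked medium is not in itself a fault.
5. Inject the samples, confirm that the arginine peak is resolved from its neighbors, and integrate it as you did for the standards. Repeat a standard at intervals to detect drift.
6. Read each concentration from the curve and multiply by the dilution factor. Rerun any sample outside the calibrated range at a more suitable dilution.

Report these values as the harvest concentrations. There is no need to wash the vials, transfer the samples to plastic, or deduct anything for the four days in glass, because an early signal does not enter the area of a peak that elutes well after it.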